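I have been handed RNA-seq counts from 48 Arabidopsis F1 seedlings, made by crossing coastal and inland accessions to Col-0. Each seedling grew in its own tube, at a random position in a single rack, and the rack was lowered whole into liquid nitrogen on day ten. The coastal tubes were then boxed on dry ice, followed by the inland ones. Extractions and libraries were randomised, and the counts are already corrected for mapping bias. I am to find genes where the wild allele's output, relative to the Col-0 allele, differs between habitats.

Coastal first and inland second makes me pause. Had living seedlings been harvested that way, I would call habitat confounded with time, since two alleles in one cell can respond differently to light or the clock. I would want an interleaved harvest, with order in the model.

But this rack froze all at once. Expression had stopped before anyone boxed a tube, so there is no harvest order to fit, and positions were random too. I will regress each gene's log2(wild count/Col-0 count) on habitat with precision weights, control the false discovery rate, and report the list.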